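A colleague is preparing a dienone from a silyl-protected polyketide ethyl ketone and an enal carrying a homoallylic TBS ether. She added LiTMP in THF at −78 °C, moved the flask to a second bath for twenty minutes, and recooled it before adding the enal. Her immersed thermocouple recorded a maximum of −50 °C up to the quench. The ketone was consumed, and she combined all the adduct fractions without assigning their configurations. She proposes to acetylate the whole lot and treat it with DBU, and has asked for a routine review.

Her plan is sound. Pooled adducts become a concern when a complex ethyl ketone has been enolized above −30 °C, because the elimination can then give roughly 3:1 E/Z, and recooling or extra DBU cannot be counted on to fix it. For enals, that ratio is only a planning estimate. Her solution never passed −50 °C, so that cause is absent. She has no reason to separate the diastereomers or repeat the coupling.

The standard procedure applies, and she has already reached the end of step 3.

1. Add 2 equivalents of LiTMP dropwise to the ketone, about 0.05 M in THF, at −78 °C, and leave it for 30 minutes.
2. Hold the solution at −50 °C for 20 minutes. This is normally sufficient for complete reaction, consistent with her ketone being consumed.
3. Cool back to −78 °C, introduce 1.5 equivalents of enal, and allow 2 hours. Quench with aqueous bicarbonate and collect the adducts together from the column.
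4. Treat them in THF at 0 °C with 4 equivalents of acetic anhydride and 5 equivalents of DMAP for 30 minutes, turning the hydroxyl into a leaving group. Add pH 7 buffer and purify the acetates.
5. Stir these with 35 equivalents of DBU in THF at room temperature overnight, then work up with pH 7 buffer.
6. Take the usual crude proton spectrum and integrate the β-vinyl region. The E dienone should appear near δ 7.0, normally downfield of any Z. Purify, and confirm the geometry through an NOE between the α-methyl and the γ-proton.

Her protecting groups also suit the sequence. A homoallylic benzoate could eliminate to a triene under DBU, but her TBS ether avoids this. The silyl groups on the ketone likewise avoid the degradation associated with remote acetates or carbonates during the aldol step.

She should carry on with the whole lot, expecting high E selectivity and an overall yield of around 60–65%.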